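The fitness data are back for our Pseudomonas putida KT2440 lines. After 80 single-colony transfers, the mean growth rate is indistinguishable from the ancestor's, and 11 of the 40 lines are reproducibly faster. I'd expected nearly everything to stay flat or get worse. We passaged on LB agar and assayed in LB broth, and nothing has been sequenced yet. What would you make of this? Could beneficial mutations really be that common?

My best bet is that selection during colony growth enriched a few beneficial mutations. Each transfer involves roughly 25 generations, so your lines have had about 2,000, and a faster mutant arising early in a colony is disproportionately likely to found the next. Eleven improved lines therefore needn't mean that beneficial mutations are common. The flat mean is plausible too, since with normal repair you'd expect only a handful of mutations per line.

I'd work through it in this order:

1. Check the ancestor, because a poorly recovered or atypical reference flatters every line. Revive several ancestral isolates alongside the 11, give all two identical precultures, and compare them in randomised wells.
2. Confirm the advantage by competition or viable counts. KT2440 forms biofilms, and reduced sticking or clumping can look like faster growth by optical density.
3. Sequence the ancestor and all 40 lines if affordable. Independent hits in the same genes suggest selection, with flagellar, adhesion and gacS/gacA genes being good candidates. Identical mutations suggest founder variation or cross-contamination.
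4. Review how colonies were picked, since choosing by eye favours large ones. Ask where they were touched, too, because repeatedly sampling the edge can favour fast growers, and the starved centre slower, stress-tolerant cells. In future, take the colony nearest a premarked point, resuspend all of it in buffer and streak from the mixed suspension. This removes the sampling bias, though selection during growth remains.

If the gains hold, report the full distribution, and use any intermediate stocks to date them.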